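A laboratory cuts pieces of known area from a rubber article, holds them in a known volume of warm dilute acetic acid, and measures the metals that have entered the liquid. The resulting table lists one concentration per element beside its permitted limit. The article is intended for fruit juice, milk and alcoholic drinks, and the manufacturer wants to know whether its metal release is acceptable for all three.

Only one liquid was used, although the article will meet three kinds of food. Consider how each number arises. If element e releases mass m(e,s) per unit area into liquid s during the exposure, then C(e,s) = m(e,s) × A/V, where A is area and V is volume.

Acid represents the worst case only if its m is the largest. That usually holds for zinc and aluminium. However, m depends on element, formulation and liquid together, and 50% ethanol can release much more nickel or lead, the latter sometimes by two orders of magnitude. A small acid value therefore sets no upper bound.

The available evidence is too sparse to supply a conversion factor, so both terms must be measured. Expose separate replicates to 3% acetic acid and 50% ethanol, with matching blanks, at 2 mL per cm² and 40 °C. Allow ten days, or 24 hours if contact lasts at most a day.

The value to compare with each limit is then C*(e) = max[C(e,acid), C(e,ethanol)]. Without the second term, milk and alcoholic drinks remain untested.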